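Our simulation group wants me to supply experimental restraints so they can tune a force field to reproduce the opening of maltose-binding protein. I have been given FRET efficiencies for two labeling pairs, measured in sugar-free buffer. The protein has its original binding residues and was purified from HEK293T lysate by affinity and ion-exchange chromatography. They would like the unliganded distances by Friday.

I cannot call these distances unliganded yet. Protein from this source may stay closed around a host ligand despite both columns, so we could be tuning the force field to the wrong conformation. The evidence is slim, but adding maltose will test it. If both pairs match the closed structure and stay put, I need W340A to weaken the pocket. I will measure that mutant in buffer and in 10 mM maltose, since its Kd is around 280 µM, and release restraints only after seeing saturable switching of the expected size.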